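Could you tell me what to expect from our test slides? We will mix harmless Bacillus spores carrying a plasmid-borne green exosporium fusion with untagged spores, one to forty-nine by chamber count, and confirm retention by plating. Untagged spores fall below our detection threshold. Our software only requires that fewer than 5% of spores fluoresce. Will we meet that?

You are using a marker to anticipate a product that takes several more steps to make, and such forecasts run high whenever those steps fail. Indeed, plasmid fusions can leave many spores dark despite over 99% retention, whereas a single integrated copy labels more dimly but more consistently.

That may well happen in your stock, but you only need to stay below a ceiling. Tagged spores make up 2% of the mixture, and any that fail to glow lower the fluorescent share further. Expect about 2% or less, comfortably within your limit. Keep the plasmid strain, mix thoroughly, and prepare the slides as planned.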